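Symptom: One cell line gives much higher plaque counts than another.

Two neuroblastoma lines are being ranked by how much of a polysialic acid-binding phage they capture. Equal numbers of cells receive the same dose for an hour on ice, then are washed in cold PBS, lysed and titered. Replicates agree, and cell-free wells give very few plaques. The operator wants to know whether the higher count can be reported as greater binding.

A lysate titer includes infectious phage from the cell surface as well as from the interior. This causes trouble when warm cells take up phage and the aim is to count only the internal particles. In that case, acid and proteases can leave infectious phage outside, so it is displaced with repeated incubations in soluble polysialic acid and an unlysed control is subtracted.

Here the incubation took place on ice, where cells bind phage without appreciably internalizing it. There are no two pools to separate, and the attached particles are exactly what the operator set out to measure. Stripping them or subtracting an intact-cell titer would discard the signal.

Proceed with the ordinary calculation. Divide the plaque count by the volume plated, then multiply by the dilution factor and the total lysate volume. Subtract the cell-free background and express the result per cell, with the variation between replicates. Report that the line with the higher value binds more phage at this dose and temperature. The protocol needs no change.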